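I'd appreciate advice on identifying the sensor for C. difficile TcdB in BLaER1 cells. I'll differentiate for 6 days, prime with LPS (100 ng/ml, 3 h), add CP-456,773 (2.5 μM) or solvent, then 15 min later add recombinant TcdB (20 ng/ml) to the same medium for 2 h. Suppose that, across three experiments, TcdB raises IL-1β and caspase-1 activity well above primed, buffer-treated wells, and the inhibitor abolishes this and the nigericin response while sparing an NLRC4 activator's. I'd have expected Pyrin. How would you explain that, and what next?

CP-456,773 is MCC950, which inhibits NLRP3 and spares Pyrin. Your controls show it behaving properly: it blocks nigericin, while the intact NLRC4 response shows that caspase-1 and IL-1β release still work. A substantial Pyrin response should therefore have survived it.

LPS alone can trigger NLRP3-dependent IL-1β release in BLaER1 cells, so endotoxin in a recombinant toxin comes to mind. But your wells already contain 100 ng/ml LPS. Even if the preparation carried as much LPS as protein by mass, it would add only 20%, and realistic contamination is far lower. The primed, buffer-treated wells already account for the LPS response, so this cannot plausibly explain a large rise.

Your expectation was reasonable, because TcdB glucosylates and inactivates RhoA, which activates Pyrin in cells that have enough of it. The likeliest explanation is that your differentiated cells express too little functional Pyrin, leaving a separate route to NLRP3, perhaps through membrane damage and potassium efflux.

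Next, test NLRP3 and MEFV knockouts, and measure Pyrin protein beside primary monocytes. If it is low, express Pyrin and look for a TcdB response that resists the inhibitor. A glucosyltransferase-dead toxin will tell you whether the NLRP3 response needs Rho modification, and raised extracellular potassium will test the role of efflux.

Under your conditions, the inflammasome responding to TcdB in BLaER1 cells is NLRP3, with no detectable independent contribution from Pyrin.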